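At first glance, I'd expect that spoiling one RNA-binding domain of the protein TRBP would just give less of the same complex on a gel. Binding does weaken, but the complex gets bigger, possibly because the unoccupied domains associate. The affinity difference therefore needn't measure that domain's contribution.

I take from this that a mutation can add a behaviour while subtracting another, because the altered part is still there.

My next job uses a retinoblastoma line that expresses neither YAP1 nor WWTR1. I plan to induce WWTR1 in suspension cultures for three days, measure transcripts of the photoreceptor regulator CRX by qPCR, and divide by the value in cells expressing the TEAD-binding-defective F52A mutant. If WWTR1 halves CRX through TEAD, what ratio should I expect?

My denominator, like mutant TRBP, comes from a protein that has lost one partner and may find others. I'd get 0.5 only if F52A leaves CRX alone. In virus-positive Merkel cell carcinoma, this mutant can raise T antigen while wild type lowers it, for reasons unknown, so using it as the baseline overstates repression. If it raised CRX 1.5-fold, I'd get 0.33.

I can only suspect such an effect in retinoblastoma, and can't assume its direction. I'll check with inducible GFP in the same vector, keeping uninduced cultures of every line. Each construct's log2(induced/uninduced), minus GFP's, gets its own two-sided test. A true halving should give −1 for wild type, whatever F52A does.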